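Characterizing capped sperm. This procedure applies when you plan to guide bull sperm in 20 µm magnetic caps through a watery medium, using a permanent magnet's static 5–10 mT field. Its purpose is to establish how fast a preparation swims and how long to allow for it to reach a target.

1. Position the magnet before filming. The field raises path speed about 1.6-fold, so omitting it understates guided speed by around 40%.
2. Use 5 mT where possible, since 10 mT adds little speed.
3. Film for three seconds at 500 frames per second, smoothing positions over about 0.1 seconds to suppress wobble.
4. Measure speed from the track. Beat counts miss the gain, as frequency does not noticeably change.
5. Faster tracks are not necessarily straighter, so set the run time from field-on progress toward the target.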